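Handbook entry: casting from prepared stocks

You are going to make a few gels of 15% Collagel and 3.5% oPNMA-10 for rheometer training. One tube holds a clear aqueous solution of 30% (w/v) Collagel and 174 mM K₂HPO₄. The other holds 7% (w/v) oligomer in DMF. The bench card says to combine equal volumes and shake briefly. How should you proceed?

1. Add 200 µL of oligomer to 200 µL of peptide stock and shake for 5 s. Weak gels arise when peptide is briefly mixed into combined phosphate and oligomer. Your peptide is already in clear solution with all the phosphate, so a short shake is enough.

2. Let it set in a flat-bottomed glass vial, which gives an even disc.

3. Dry for two days on the bench and one at 600 mbar, then wash for three days in phosphate-buffered saline to remove solvent and swell the gel. Measure as usual.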